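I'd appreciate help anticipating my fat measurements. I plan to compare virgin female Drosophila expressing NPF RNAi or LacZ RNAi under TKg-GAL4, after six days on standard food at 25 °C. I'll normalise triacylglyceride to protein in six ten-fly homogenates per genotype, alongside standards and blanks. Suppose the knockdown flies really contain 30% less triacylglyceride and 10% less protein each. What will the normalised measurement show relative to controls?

Your readout is triacylglyceride divided by protein in the same homogenate, so the number of flies and the homogenate volume cancel, while changes in both quantities carry through. Each knockdown fly has 0.70 times the control triacylglyceride and 0.90 times the control protein. The ratio relative to controls is therefore 0.70 divided by 0.90, or about 0.78.

For illustration, if a control fly held 50 µg of triacylglyceride and 100 µg of protein, its ratio would be 0.50. A knockdown fly would hold 35 µg and 90 µg, giving 0.39. The fall in protein offsets part of the fall in fat, so the normalised difference is smaller than the difference per fly. Because every homogenate contains ten flies, you can also report both quantities per fly from the same readings and recover the 30% and 10% reductions.

You might wonder whether the RNAi also silences genes with similar sequences. That would bear on attributing a phenotype, such as altered starvation survival, to NPF. Here, however, you are predicting a measurement from stated fat and protein contents, and the assays will read those amounts the same way whatever caused them.

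With readings inside the range of your standards, and allowing for some scatter among the six homogenates, expect the knockdown flies to show about 78% of the control triacylglyceride-to-protein ratio, a reduction of roughly 22%.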